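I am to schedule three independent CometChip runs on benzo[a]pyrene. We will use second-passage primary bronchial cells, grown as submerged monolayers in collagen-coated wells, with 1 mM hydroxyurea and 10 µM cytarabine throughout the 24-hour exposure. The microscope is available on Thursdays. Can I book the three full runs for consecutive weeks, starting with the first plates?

The controls will sit in repair inhibitors all day, so my baseline is an intervention of its own. That would shrink the apparent response if the intervention produced much of the signal by itself. It does so in bronchial cultures differentiated at the air-liquid interface, where this recipe raises vehicle damage. For those I would need time to titrate down around 0.25 mM and 2.5 µM.

But my cells will be monolayers, and bronchial monolayers tolerate the standard pair. I have no reason to reserve a week for lowering it. I'll book three consecutive Thursdays, dose a separate culture each Wednesday at the usual concentrations, and compare each run with its own vehicle wells.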